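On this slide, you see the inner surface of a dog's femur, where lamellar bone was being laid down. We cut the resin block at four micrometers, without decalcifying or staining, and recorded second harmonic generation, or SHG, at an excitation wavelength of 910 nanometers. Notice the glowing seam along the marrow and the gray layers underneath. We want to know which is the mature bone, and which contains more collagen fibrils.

Expect the gray layers to be the answer to both questions. That glowing seam is probably deep osteoid, unmineralized and poor in fibrils. SHG depends on molecular order, which the collagen there seems to have acquired already. Meanwhile, mineral may be reducing the light we collect from bone. If you count fibrils by brightness, you get the ranking upside down.

How do we establish which tissue is which? We take this same section and map its calcium and phosphorus. The next slice off the block will not do, because we are chasing a band only about eight micrometers wide. We then overlay the images, using osteocyte lacunae as landmarks. Fully mineralized matrix is bone, and the adjoining seam with SHG but hardly any mineral is provisionally deep osteoid. To see how many fibrils each holds, we use transmission electron microscopy.

The evidence here is modest, and it covers only thin, undecalcified lamellar bone. Mineral's role remains a hypothesis, which you could probe by decalcifying a section and imaging it again.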